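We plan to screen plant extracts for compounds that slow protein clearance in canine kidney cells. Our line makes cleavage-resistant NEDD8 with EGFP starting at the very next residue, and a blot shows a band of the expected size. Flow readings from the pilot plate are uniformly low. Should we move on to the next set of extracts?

Uniformly low readings can arise even when extracts work, because EGFP directly following NEDD8 is almost nonfluorescent in mammalian cells. A correct band says nothing about brightness. Before screening further, put an eight-residue spacer at the junction, which should recover signal and retain quick degradation. That remedy rests on mouse cells, so test it in yours. Block ubiquitin E1, then divide the added mean fluorescence by the added band intensity. Compare with a reliably fluorescent, destabilized GFP blotted alongside, and repeat the pilot once the values are similar.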